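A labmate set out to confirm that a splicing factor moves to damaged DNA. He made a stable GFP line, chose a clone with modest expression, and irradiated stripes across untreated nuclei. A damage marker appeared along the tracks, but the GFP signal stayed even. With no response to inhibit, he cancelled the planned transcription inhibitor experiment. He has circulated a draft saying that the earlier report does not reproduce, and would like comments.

A laser stripe can be built only from molecules that are free to move during the movie. Short of saturation, its strength follows roughly the product of site abundance, affinity and free fraction. The damage marker confirms that lesions formed, but a factor tied up in splicing could still leave the image unchanged. The cancelled experiment is therefore the one he most needs, since halting transcription may release enough protein to produce a stripe.

I recommend the following before he sends the draft anywhere.

First, treat separate dishes of the clone with vehicle, 50 μM DRB and the splicing inhibitor spliceostatin A at 100 nM. Keep pretreatment near one hour, because RAD51 and other repair proteins can decline over a day.

Second, find out what expression level the earlier report used. Add transiently transfected cells a few times brighter than the clone, measuring each nucleus before irradiation.

Third, start imaging as soon as the laser fires, with equal damage across conditions. Subtract background, normalize track and nucleus to their own starting intensities, and divide the first by the second. Recruitment lies above one and exclusion below, provided the change exceeds that in undamaged regions. GFP by itself must not be recruited.

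Fourth, read the conditions as a set. Stripes under both drugs and at higher expression point toward limited availability, which predicts faster photobleaching recovery in treated, undamaged nuclei. Faster recovery with reduced recruitment would favor sites that depend on transcription.

He should not assume the outcome. The model derives from SNRPA1 in U2OS cells, and its fellow U2 subunit SF3A3 is excluded more strongly under the same drugs, so every subunit needs its own test. Nor would an induced stripe prove normal endogenous accumulation. At present, his draft can say only that recruitment was undetectable in untreated cells at this expression level.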